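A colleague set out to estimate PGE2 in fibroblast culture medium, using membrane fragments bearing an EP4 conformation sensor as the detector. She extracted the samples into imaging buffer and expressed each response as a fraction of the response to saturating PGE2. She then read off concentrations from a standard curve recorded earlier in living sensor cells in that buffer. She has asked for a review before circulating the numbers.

These estimates could understate PGE2 by a factor of roughly 10 to 30. The calibration assumes that fragments bind agonist as tightly as living cells, but prostanoid receptors often lose affinity on disruption. Keeping the buffer and avoiding signal amplification offer no protection.

She should recalibrate in the fragments themselves, expecting an EC50 10 to 30 times higher. Eight half-log standards spanning 0.3 to 1,000 times the live-cell EC50 will cover that, solubility permitting. She should inspect raw baselines and amplitudes and verify the plateau, since her supposedly saturating dose may have fallen short too.

With a confirmed maximum and a Hill slope of one, each concentration is the fragment EC50 multiplied by f/(1 − f), where f is the fractional response. Any error in EC50 therefore passes straight into her answer.

She should not simply multiply the existing numbers by a fixed factor. Evidence for the loss is narrow and other groups' findings are mixed, so she needs to check it by running standards on cells and fragments together.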